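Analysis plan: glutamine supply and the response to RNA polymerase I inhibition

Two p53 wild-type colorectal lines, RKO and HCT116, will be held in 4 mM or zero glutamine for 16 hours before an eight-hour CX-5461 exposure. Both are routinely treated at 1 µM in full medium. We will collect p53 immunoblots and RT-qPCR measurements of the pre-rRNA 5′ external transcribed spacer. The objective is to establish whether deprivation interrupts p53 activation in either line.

Dose selection will precede any conclusion about mechanism. Under deprivation, 1 µM can leave both pre-rRNA and p53 unchanged while uL5/uL18 synthesis persists, so a negative result there cannot demonstrate interrupted signalling.

Each line and medium will receive vehicle, 1, 4 and 10 µM, the last because it can reinstate both responses. We will calculate treated-to-vehicle ratios within each medium and select the minimum concentration giving reduced pre-rRNA with increased p53. Where both ratios remain near one, we will report suspected underdosing. A downstream block will be considered only where pre-rRNA declines without p53 accumulation.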